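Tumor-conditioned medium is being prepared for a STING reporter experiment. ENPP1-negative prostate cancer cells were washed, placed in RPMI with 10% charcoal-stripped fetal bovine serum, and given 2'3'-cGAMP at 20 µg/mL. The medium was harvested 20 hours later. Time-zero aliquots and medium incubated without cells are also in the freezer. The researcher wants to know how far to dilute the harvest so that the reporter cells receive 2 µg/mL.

**1. How would this dose usually be estimated, and what is wrong with that?**

One would assume that serum ENPP1 had destroyed most of the cGAMP and transfer the harvest almost undiluted. That treats stripped serum as ordinary serum, on the grounds that charcoal leaves most protein behind. Yet stripped serum can keep its bulk protein and still lack cGAMP-hydrolyzing activity. The reporter cells could receive about ten times the intended dose.

**2. What dilution should be planned?**

These cancer cells contribute no ENPP1, so most of the 20 µg/mL should remain. The dilution factor is the expected concentration divided by the target, or 20/2 = 10. Mix one part harvest with nine parts stripped-serum medium. Wash the reporter cells first, since leftover ordinary serum would bring the enzyme back.

**3. What should be verified before dosing?**

Assay the frozen aliquots, diluting all of them as for time zero, and divide final by initial concentration. Both ratios should approach one. The evidence comes from a single commercial serum, and low cell-free recovery would suggest that this lot remains active.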